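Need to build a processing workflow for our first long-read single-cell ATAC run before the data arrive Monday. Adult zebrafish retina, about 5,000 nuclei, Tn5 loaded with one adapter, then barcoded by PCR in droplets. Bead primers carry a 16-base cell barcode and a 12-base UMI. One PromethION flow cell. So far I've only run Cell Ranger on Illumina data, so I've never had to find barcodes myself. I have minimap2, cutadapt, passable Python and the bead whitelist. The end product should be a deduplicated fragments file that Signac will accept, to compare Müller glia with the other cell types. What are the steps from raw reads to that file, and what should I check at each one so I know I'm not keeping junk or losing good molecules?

Basecall with Dorado, trimming off. Locate bead adapters at both ends with cutadapt, splitting at internal adapters. Extract tags, reverse complementing the far one, and accept unique barcode whitelist matches within one edit (Flexiplex also does this). Most reads should match. Keep single-tag reads, let paired barcodes correct each other and reject irreconcilable pairs.

Keep two-tag reads whether or not their UMIs agree. Expect most to, probably because strands fold back and copy their own tag. If few do, check orientation and extraction.

Trim, align to GRCz11 without alternate contigs using minimap2 -ax map-ont, and keep primary nuclear alignments with MAPQ 30 or above. Log losses per filter.

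Deduplicate by cell and both endpoints within about 5 bp, ignoring strand and UMI, since PCR can give one molecule several UMIs.

Shift ends +4/-5, write chromosome, zero-based start, end, barcode and read count, then sort, bgzip and tabix -p bed. Look for a barcode knee near your expected recovery, TSS enrichment, and Müller glia accessibility at rlbp1a and gfap.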